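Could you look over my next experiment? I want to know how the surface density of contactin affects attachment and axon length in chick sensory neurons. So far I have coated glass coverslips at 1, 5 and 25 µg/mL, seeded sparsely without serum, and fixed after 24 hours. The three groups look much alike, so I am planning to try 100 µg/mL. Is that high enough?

Change the surface first. Glass itself can support enough growth to hide contactin's effect, apparently through proteins the cells shed. Get coverslips with hexagonal arrays of 5 nm gold dots spaced 30 to 140 nm apart, and passivate the gaps with polyethylene glycol (PEG). Using nickel-loaded thiol-nitrilotriacetic acid, tether contactin by a His tag at its membrane-proximal end. At one molecule per dot, spacing d in nanometers gives 1.155 × 10⁶/d² molecules/µm². Results vary between labs, so check your background on bare glass, and confirm that PEG alone stays essentially cell-free.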